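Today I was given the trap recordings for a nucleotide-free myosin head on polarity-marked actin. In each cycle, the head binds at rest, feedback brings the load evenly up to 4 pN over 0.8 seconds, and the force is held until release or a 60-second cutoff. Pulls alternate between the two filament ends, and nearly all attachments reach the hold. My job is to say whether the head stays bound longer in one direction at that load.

Before comparing plateau lifetimes, I want to know how the force got there. A trap that jumps into position can load a bond at thousands of piconewtons per second, and the resulting lifetimes can show a directional difference that disappears under slow pulling. Here, 4 pN over 0.8 seconds is 5 pN/s. That is already the pace I would choose for a gentle ramp, so there is no loading spike to investigate. The usual dwell-time analysis will do.

1. I'll label each pull as barbed-end or pointed-end directed using the polarity images, and check the calibration so that both groups really sit at 4 pN.

2. I'll keep attachments that end in one clean return to baseline. Release in several steps suggests more than one head, and I'll apply that exclusion equally to both groups.

3. I'll start each clock when the force reaches its plateau. The few releases during the rise get their own tally by direction, because they never experienced the full load.

4. I'll mark attachments still intact at 60 seconds as right-censored. Dropping them, or counting the cutoff as a release, would shorten the apparent lifetime.

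5. I'll draw a Kaplan–Meier curve for each direction. If it looks like a single exponential, I'll estimate the rate as the number of releases divided by all time spent at the plateau, including censored holds. Otherwise, I'll compare the curves without forcing one rate onto them.

6. I'll bootstrap by bead to get a confidence interval for the ratio of the two rates, since repeated pulls on one molecule are not independent samples of the preparation.

If that interval excludes one, I'll report that lifetime depends on pulling direction at 4 pN. The methods paragraph will give the rise time and nucleotide condition, and I don't need to book more time on the instrument.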